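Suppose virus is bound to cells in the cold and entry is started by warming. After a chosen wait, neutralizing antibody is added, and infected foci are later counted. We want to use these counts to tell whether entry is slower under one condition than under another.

Let N(t) be the foci without antibody and A(t) the foci when antibody is added at time t. If bound virus is fully neutralized, E(t) = A(t)/N(t) is the fraction that has escaped.

A condition that slows escape k-fold gives E(t/k). Very early, both E(t) and E(t/k) are near zero, and very late, both have plateaued. A useful comparison therefore lies on the rise, making half-escape a sensible target.

Can that target be deduced from genome release? Uptake precedes release, yet for a human astrovirus in Caco-2 cells, measured escape follows it, and its half-time doubles between one monoclonal and one serum. Nor is a long wait universally suitable, since human metapneumovirus mostly escapes within 10 minutes in BEAS-2B cells. Hence E should be measured for the actual virus, cells and antibody.

Sample vehicle controls at 0, 30, 60, 120, 180 and 240 minutes, plus 5, 10 and 20 for anything but astrovirus. Verify that E(0) is almost zero. Find adjacent warmed times a and b that bracket 0.5, widening the series if necessary. Linear interpolation gives:

Half-escape time = a + (b − a)[0.5 − E(a)]/[E(b) − E(a)].

Use this wait for both conditions, with the same antibody step.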